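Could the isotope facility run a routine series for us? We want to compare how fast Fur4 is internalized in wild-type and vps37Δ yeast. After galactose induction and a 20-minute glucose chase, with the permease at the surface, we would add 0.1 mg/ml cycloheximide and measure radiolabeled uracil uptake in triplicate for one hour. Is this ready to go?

Thanks for the details. Whenever a chase relies on a drug, we ask whether it alters the route the protein takes, because a step that it suppresses will be missing from the result. Here it does. Cycloheximide prevents detectable return of internalized Fur4 to the surface in vps37Δ, so for a recycling measurement you would need glucose shutoff alone.

You want the inward rate, however, and your cargo, mutant, dose and duration are those for which the block is established. The drug triggers endocytosis and removes the return traffic that would otherwise make internalization look slow.

We can therefore go ahead unchanged. We'll plot the percentage of initial uptake on a log scale against time and compare slopes. A shallower slope in the mutant would point to slower internalization.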